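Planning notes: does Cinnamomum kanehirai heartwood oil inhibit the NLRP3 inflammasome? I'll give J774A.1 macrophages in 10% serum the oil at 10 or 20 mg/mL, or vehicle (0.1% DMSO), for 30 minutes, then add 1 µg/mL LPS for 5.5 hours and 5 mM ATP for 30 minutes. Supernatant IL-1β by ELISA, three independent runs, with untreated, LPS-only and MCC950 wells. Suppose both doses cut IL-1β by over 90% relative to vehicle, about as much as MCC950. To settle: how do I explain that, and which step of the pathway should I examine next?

The IL-1β in the well begins with living macrophages, which must make pro-IL-1β during the LPS incubation. The oil arrives first, at 10 to 20 mg/mL, or roughly 1 to 2% by volume. Terpene-rich essential oils commonly kill cultured cells at roughly tens to hundreds of micrograms per millilitre, so these doses are probably around a hundredfold too high. Neither 0.1% DMSO nor 10% serum will dissolve or sequester that much. Some oil will evaporate or enter the plastic, but the remaining droplets will keep the medium saturated and load cell membranes. Killing would have to be nearly complete to explain a 90% fall, and at this exposure that is likely. Cells killed before priming make almost no precursor.

Any survivors must then accumulate pro-IL-1β, and oil present before LPS could suppress that step without touching NLRP3. ATP would normally trigger caspase-1 cleavage and release, but with little precursor there is little to export, and uncleaved material stays in cells or debris or leaks out in a form that the ELISA may detect poorly. Released cytokine could also be lost at droplet surfaces, or carried-over oil could disturb antibody binding, although such losses are probably secondary here. Every route gives a low number, so matching MCC950 says nothing about sharing its mechanism.

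The likeliest explanation is that the oil killed the macrophages, and the next thing to examine is viability. First confirm that mg/mL was not written for µg/mL, since 10 to 20 µg/mL would be a plausible working range. Otherwise, titrate across roughly 1 to 100 µg/mL and assess morphology and viability before adding ATP, which itself causes pyroptosis. At non-toxic doses, add the oil after priming, confirm preserved pro-IL-1β and TNF, and check recovery of spiked IL-1β. Only if inhibition persists are caspase-1 cleavage and ASC specks worth pursuing.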